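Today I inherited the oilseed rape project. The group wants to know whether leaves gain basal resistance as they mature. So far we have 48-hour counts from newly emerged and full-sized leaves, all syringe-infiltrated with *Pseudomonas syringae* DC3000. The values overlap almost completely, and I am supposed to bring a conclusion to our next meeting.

Overlapping counts can arise in two ways: the leaves are equally resistant, or the bacterium shuts down whatever extra defense one age has. DC3000 could well do the latter, since its coronatine antagonizes salicylic acid signaling after entry. That probably explains why Arabidopsis leaves of different ages can carry equal wild-type loads while the younger ones let a coronatine-deficient mutant grow more.

I therefore need to request that mutant and infiltrate it in parallel with its parent. I will use both ages on each plant, plate day-zero discs to verify delivery, and aim for eight samples per combination at two days, over three separate runs. For each strain I want young minus mature in mean log₁₀ CFU/cm², with an interval, plus the age × strain test. An excess in young leaves confined to the mutant would mean our present assay conceals real resistance.

The Arabidopsis evidence is mixed and may not transfer to rape, so I will check with a pilot. At the meeting I can report only equal growth of wild-type DC3000.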